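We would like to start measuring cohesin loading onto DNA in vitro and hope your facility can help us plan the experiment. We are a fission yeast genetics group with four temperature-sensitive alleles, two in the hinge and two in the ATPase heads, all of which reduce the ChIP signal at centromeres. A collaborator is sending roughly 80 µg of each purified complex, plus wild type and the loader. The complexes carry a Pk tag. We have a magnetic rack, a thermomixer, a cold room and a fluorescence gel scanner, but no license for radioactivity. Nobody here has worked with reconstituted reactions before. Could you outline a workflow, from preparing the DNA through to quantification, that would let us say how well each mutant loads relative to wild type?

Use an anti-Pk pull-down and measure salt-resistant plasmid on a stained gel. Each reaction takes about 1 µg of cohesin, so you have plenty. Freeze single-use aliquots and establish ATP dependence with wild type first.

1. Prepare one batch of a roughly 3 kb plasmid. Supercoiled DNA is fine to start.
2. Mix 150 nM cohesin, 100 nM loader and 100 ng DNA in 15 µl of 35 mM Tris pH 7.5, 1 mM MgCl2, 1 mM TCEP, 15% glycerol and 0.003% Tween 20. Keep salt near 50 mM, counting protein buffers.
3. Add 0.5 mM ATP and incubate for 60 minutes at 32°C. Include controls lacking ATP, loader or cohesin.
4. Stop with 500 µl cold buffer containing 500 mM NaCl, 10 mM EDTA and 0.1% Triton X-100. Capture on anti-Pk magnetic beads for two hours at 4°C.
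5. Wash cold, four times at 750 mM NaCl and once at 100 mM. Save some beads for a Pk blot.
6. Digest with SDS and proteinase K, run on agarose beside input standards, and stain with SYBR Gold.
7. Subtract background, normalize to captured cohesin, and compare with wild type over three experiments.

Confirm entrapment by linearizing the captured plasmid, which should release it. Compare mutants before loading plateaus, at both 25°C and 36°C, since defects may only appear when warm.

If your head mutants hydrolyze ATP poorly, they may stall in an intermediate that encircles DNA and looks loaded. To remove it, incubate half of each sample's washed beads in 500 to 750 mM NaCl at 32°C for 60 minutes, then rewash. Report what stays as completed loading, alongside the cold value, since warming could also destabilize loaded temperature-sensitive rings.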